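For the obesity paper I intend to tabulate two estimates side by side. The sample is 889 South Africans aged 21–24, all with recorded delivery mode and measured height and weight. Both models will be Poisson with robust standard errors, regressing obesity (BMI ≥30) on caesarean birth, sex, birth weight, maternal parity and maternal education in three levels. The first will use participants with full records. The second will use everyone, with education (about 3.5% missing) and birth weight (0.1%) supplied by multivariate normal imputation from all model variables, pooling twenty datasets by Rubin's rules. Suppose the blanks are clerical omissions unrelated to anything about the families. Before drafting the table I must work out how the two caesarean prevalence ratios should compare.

Start with how much the two datasets differ. Education is missing for about 31 people and birth weight for about one, so your complete-record model keeps roughly 857 of 889. Because the omissions are unrelated to anything, those people are a random subsample, and both analyses estimate the same adjusted ratio.

The normal imputation model is imperfect for three-level education, since it produces fractional values that can misrepresent the categories. However, this affects only 3.5% of one covariate, while exposure and outcome are fully observed. Even if education adjustment shifted the ratio by a substantial 20%, losing that adjustment entirely in those records would move it by roughly 1% or less. Including obesity and delivery mode in the imputation makes the likely distortion smaller still. Imputing education as two indicators is sensible, and twenty datasets are ample.

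Chance could matter slightly more if few participants were both obese and born by caesarean. With, say, fifteen such people, restoring one would move the ratio by several percent, against a standard error of roughly 25%. Meanwhile, the extra records shrink that standard error by only about 2%.

You should expect nearly identical prevalence ratios, probably within several percent, with no systematic direction to the difference and an imputed confidence interval that is similar or marginally narrower. Tabulate them as planned with each sample size. Their agreement will show that handling these blanks matters little, although both estimates share any unmeasured confounding.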